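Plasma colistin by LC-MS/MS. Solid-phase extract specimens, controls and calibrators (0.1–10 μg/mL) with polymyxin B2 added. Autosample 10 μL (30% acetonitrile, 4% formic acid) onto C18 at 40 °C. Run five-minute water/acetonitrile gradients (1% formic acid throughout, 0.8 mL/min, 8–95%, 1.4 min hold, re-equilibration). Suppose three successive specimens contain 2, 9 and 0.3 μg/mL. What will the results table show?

Following the colistin from the tube onwards, the first question is whether its amount changes before extraction. If your patients received colistimethate, residual prodrug can hydrolyse and add colistin during warm storage or prolonged processing. Nothing you describe points to that, and with prompt, cold handling the stated concentrations are what enter the method.

Next, some colistin will stay on tube walls, escape with plasma proteins or remain on the sorbent. Polymyxin B2 behaves very similarly, and your calibrators undergo the same extraction, so these losses largely cancel. In the vial, acidic 30% acetonitrile keeps both peptides dissolved. That solvent is stronger than the starting mobile phase, but 10 μL is a small plug for a column run at 0.8 mL/min, so both should be retained. They then elute and ionise under similar conditions, preserving the ratio.

The portion that could matter most is whatever stays in the injector or column, because the 0.3 specimen follows one thirty times stronger. Raising it by 15% takes an extra 0.045 μg/mL, or 0.5% carryover from the 9. Colistin is sticky, but your conditions work against both ways it sticks. The 1% formic acid keeps silanols largely protonated, weakening ionic binding, while the climb to 95% acetonitrile and the hold at 40 °C clear hydrophobically retained material. With an ordinary needle wash, my rough expectation is 0.1% or less, which adds no more than about 0.009 μg/mL, or 3%. Carryover from the 2 into the 9 is negligible. A blank after the top calibrator would confirm this on your instrument.

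Your table should show about 2, 9 and 0.3 μg/mL, in that order, within ordinary assay error of roughly 10–15%. All three are within the calibrated range, and the third should not be meaningfully inflated.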